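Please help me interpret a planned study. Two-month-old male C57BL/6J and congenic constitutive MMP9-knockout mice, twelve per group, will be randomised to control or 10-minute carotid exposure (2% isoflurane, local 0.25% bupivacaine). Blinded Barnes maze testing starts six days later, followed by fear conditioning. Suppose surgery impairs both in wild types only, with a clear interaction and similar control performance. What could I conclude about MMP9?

Lifelong MMP9 loss could alter MMP2, which shares several substrates. To overturn your interpretation, though, that change would have to cause the protection itself. Compensatory MMP2 would more naturally replace the missing activity and preserve the impairment, so it is an unlikely explanation. Similar control performance also argues against a baseline deficit masking the effect.

Isoflurane does more than anaesthetise, since it can lower temperature and blood pressure and affect inflammation. Bupivacaine can also dampen inflammation or spread to nearby neck nerves. However, exposure is brief, both genotypes receive the same drugs, and both drugs will have cleared well before day six. Lingering sedation or numbness would not plausibly impair two different tasks in wild types alone. If controls receive neither drug, your comparison simply measures surgery and anaesthesia together.

You could reasonably conclude that MMP9 deletion protects young male mice against the learning and memory impairment caused by this procedure, supporting a necessary role for MMP9 in this model. The interaction is the right evidence for that. It would not establish where or when MMP9 acts, or that blood–brain barrier damage is responsible. Selective inhibition around surgery would test whether its role is acute.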